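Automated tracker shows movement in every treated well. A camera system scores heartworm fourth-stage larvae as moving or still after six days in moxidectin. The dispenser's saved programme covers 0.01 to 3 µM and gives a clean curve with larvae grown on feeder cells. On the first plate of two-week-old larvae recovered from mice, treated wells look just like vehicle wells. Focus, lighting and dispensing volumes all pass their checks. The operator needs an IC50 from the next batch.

Likely cause: The saved programme stops too low. Cultured larvae move well on camera but are stunted, which probably makes them easier to paralyse. Mouse-reared larvae can need over a hundred times more moxidectin, putting the midpoint in the tens of micromolar.

Remedy: Confirm the movement by eye, then reprogramme the dispenser to reach 300 to 1,000 times the cultured IC50, as solubility permits. Use vehicle plus 0.3, 3, 10, 30, 60 and 100 µM. First image the strongest solutions in complete medium without larvae to check for precipitate. Match the vehicle to the highest solvent level and record doses as nominal. Include cultured larvae, and compare length and moulting between the groups.

Fit the day-six percentage immotile at concentration C as bottom + (top − bottom) × C/(IC50 + C). If responses never reach 50%, report the IC50 as above the highest usable dose. Without an upper plateau, mark it approximate.

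The size of this shift rests on little evidence, so measure it afresh if you switch to a continuous movement score.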